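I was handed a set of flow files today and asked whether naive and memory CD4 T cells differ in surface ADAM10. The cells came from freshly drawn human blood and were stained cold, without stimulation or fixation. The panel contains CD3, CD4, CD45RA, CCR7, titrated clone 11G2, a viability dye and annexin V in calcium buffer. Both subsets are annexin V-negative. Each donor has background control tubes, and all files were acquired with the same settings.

Before treating brightness as amount, I should ask whether the antibody can reach its target equally well in both groups. I know that 11G2 can almost stop staining apoptotic T cells even while their ADAM10 sheds more substrate. The probable reason is that exposed phosphatidylserine brings the epitope too near the membrane. That would matter if I were comparing dying cells with live ones, and I would check for it after stimulation too.

Here, both subsets are annexin V-negative, and the buffer contained the calcium that annexin needs. Neither population is exposing appreciable phosphatidylserine, so that cause of unequal binding is absent. The ordinary comparison is appropriate, and I will proceed with it.

1. I will check compensation and acquisition stability, then gate single lymphocytes that exclude the viability dye and are annexin V-negative.
2. Within the CD3-positive, CD4-positive cells, I will define naive cells as positive for both CD45RA and CCR7, and memory cells as CD45RA-negative. I will use the same logic for every donor.
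3. I will confirm that the 11G2 signals are on scale, take each subset's median and subtract its own background, since autofluorescence may differ.
4. For each donor, I will calculate (memory signal − memory background) / (naive signal − naive background).
5. I will plot those ratios and summarize them with a geometric mean and confidence interval, counting donors as the replicates.

I will also look at forward scatter, because a larger cell can carry more protein without having a higher density of it. My report will give relative surface ADAM10 per cell and specify the clone and gates. This question does not call for a second antibody or surface biotinylation, so I can finish it with the files I have.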